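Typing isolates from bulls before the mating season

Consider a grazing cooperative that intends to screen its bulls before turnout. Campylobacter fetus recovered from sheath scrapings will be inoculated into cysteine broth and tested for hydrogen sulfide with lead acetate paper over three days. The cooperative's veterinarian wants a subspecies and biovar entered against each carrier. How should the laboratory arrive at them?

Within subsp. venerealis, some biovar intermedius isolates leave the paper unchanged for three days, so stopping then misclassifies them as biovar venerealis. Most of these darken it by the fifth day.

The laboratory should first establish the subspecies with both nahE and ISCfe1 PCR, ideally using ISC2 primers. It should then extend all negative tests to five days, entering confirmed isolates with blackened paper as intermedius. Persistent negatives need L-cysteine transporter PCR. Enter those yielding 310 bp as venerealis, and those yielding 714 bp as probable intermedius, with both results shown.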